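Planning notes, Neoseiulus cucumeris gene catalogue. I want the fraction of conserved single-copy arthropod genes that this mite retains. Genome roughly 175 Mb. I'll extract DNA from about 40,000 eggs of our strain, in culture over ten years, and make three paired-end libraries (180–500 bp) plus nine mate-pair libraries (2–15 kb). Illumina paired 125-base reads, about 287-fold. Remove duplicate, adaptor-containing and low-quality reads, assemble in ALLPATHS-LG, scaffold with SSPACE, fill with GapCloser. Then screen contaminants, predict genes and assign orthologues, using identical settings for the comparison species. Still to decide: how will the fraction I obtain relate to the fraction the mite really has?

The 180 bp library gives paired 125-base reads that overlap by about 70 bases, which is what ALLPATHS-LG needs, and the 2–15 kb mate pairs will bridge most dispersed repeats. That bears on whether a short-read assembly could lose or split enough genes to mimic real absences.

For that to happen, conserved genes would need to be poorly covered, buried in repeats or split between very divergent haplotypes. At 287-fold, even losing half the reads to filtering leaves random coverage gaps negligible. Short reads fail mainly in satellites, recent transposons and tandem duplicates, whereas my targets are unique coding sequences in a compact 175 Mb genome. Ten years in culture has probably reduced heterozygosity, and eggs carry little prey DNA. Genes spanning several kilobases should sit comfortably within scaffolds of, roughly, hundreds of kilobases or more. Assembly losses should therefore be too few to alter the picture.

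The fraction I obtain should be close to the fraction the mite really retains, probably low by a few percentage points at most, as a rough estimate, from the occasional missed gene model or orthologue assignment. Identical settings put the comparison species on much the same footing. I will go ahead as planned, report complete and partial matches separately, and use their sum as the estimate of retention.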